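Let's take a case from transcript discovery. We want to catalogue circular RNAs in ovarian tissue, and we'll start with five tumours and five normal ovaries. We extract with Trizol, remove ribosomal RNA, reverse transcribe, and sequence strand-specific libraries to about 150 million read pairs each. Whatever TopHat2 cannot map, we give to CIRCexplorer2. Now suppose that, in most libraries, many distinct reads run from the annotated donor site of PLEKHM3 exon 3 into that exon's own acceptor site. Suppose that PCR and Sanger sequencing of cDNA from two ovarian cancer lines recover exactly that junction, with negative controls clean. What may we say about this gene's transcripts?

A circular RNA would survive Trizol extraction and ribosomal depletion, and no poly(A) selection is present to discard it. Random priming would copy its junction, and those reads would fail ordinary alignment and reach CIRCexplorer2. Reads from the rest of the exon would map normally and be indistinguishable from the linear message, so only the junction reports on the candidate circle.

Reverse transcriptase could create a false junction by switching templates, and PCR of cDNA shares that step. However, switching follows short sequence repeats and has no particular preference for splice sites. To explain these data, it would have to join exactly the annotated donor and acceptor repeatedly, in many tissues and two cell lines. That is unlikely. Distinct reads argue against a single amplified accident, and Sanger sequencing excludes a mapping error.

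A truly spliced linear RNA could also carry the junction, through trans-splicing or a genomic duplication of exon 3. A duplication would have to be shared by most donors and both lines, while trans-splicing of this kind is much less common than back-splicing. Neither is a likely main source.

PLEKHM3 therefore very probably produces a circular RNA by back-splicing of exon 3, and it belongs in the catalogue as a candidate with a validated junction. Resistance to RNase R relative to the linear message, ideally shown on a northern blot, would directly support circularity and check its size. The present findings do not establish its function or any difference between tumours and normal ovaries.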